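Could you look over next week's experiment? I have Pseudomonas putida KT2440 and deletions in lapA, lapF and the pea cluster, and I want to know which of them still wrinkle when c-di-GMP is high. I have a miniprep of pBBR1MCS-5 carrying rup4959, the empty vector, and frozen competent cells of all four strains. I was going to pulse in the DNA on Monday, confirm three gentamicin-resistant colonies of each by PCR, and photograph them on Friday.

Put the plasmids into an E. coli donor and transfer them by triparental mating. Electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, while conjugation did not. A broken construct may pass both selection and PCR yet leave colonies smooth, making a dispensable gene look necessary. This rests on one laboratory's qualitative observation, but mating is cheap.

1. Grow recipients overnight at 30°C, and donors and a pRK600 helper at 37°C, with their antibiotics. Include KT2440 and empty-vector matings.
2. Combine 0.75 mL of each partner, pellet, rinse and resuspend in 50 µL LB. Incubate on a 0.45 µm filter on plain LB agar overnight at 30°C.
3. Resuspend in 10 mL M9 and plate dilutions on LB with nitrofurantoin (100 µg/mL) and gentamicin (50 µg/mL). No parent should grow alone.
4. Streak at least 50 exconjugants per strain and count each morphology under a stereomicroscope after 48 hours at 30°C. Three colonies could miss a second type.
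5. For smooth strains, compare the recovered plasmid's digest with your miniprep. Cure by unselected growth, confirm loss, mate again and score another 50.

Uniformly restored wrinkling suggests a faulty plasmid. If smoothness persists, complement the deletion before crediting the gene.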